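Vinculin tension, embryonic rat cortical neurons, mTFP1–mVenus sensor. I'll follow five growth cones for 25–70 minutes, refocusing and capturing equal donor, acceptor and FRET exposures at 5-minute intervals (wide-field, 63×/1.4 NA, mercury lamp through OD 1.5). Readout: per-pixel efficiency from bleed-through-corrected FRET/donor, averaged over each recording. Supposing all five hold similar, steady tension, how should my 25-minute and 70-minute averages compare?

I'll start from where this sensor was established: focal adhesions in well-spread cells, which are bright enough for gentle illumination and barely move between channels. Growth cones are thinner, dimmer and more mobile, so I need to ask whether losing those advantages creates an error that grows with recording length.

Dimness invites longer exposures, and bleaching mVenus would lower apparent efficiency, mimicking rising tension. But I count only 6 image sets in 25 minutes and 15 in 70, with OD 1.5 passing about 3% of the light. Assuming the shutter stays closed between sets and refocusing is brief, that is a small dose. As a rough illustration, even 10% acceptor loss by 70 minutes would mean average losses of 5% in the long recording and 2% in the short one. At an efficiency of 25–30%, the averages would differ by about one percentage point. A gap of several points would need bleaching of a third or so, which seems unlikely here, especially with sensor exchanging in from the neurite.

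Movement between channels and weak signal can also distort pixel ratios, particularly at the edges. Those errors should be much the same in early and late frames, though, so they give me no reason to separate long recordings from short ones.

I therefore expect your 25-minute and 70-minute averages to be essentially the same, within measurement scatter, with the longer ones somewhat more precise. You can reasonably compare them as planned.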